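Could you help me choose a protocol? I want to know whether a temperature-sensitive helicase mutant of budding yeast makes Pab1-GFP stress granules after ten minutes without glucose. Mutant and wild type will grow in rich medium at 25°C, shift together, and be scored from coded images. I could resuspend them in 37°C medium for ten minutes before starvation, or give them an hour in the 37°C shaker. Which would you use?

Most people would worry first about bias in counting foci, but your coded images take care of that. My concern is that your only reference goes through a substantial treatment of its own. When preparation pushes a control in the direction expected of the test sample, the gap between them shrinks.

Microscopists meet this in worm embryos when they measure protein enrichment at the division spindle against fluorescent dextran. For unknown reasons the dextran gathers there too, so dividing by it can erase real enrichment.

Your reference is the heated wild type. If warming leaves it with few granules, a defective mutant can hardly fall below it, and you could dismiss a helicase that matters.

Take the ten minutes, because an hour at 37°C can itself suppress the granules induced by glucose withdrawal. Use prewarmed medium with glucose for the hold, wash into prewarmed glucose-free medium for ten minutes, and image at once. Include fed controls and keep half of each culture at 25°C, so that you can see whether shifted wild type still responds normally. If its granules are sparse, shorten or cool the hold instead of starving longer, since granules can start resolving by 30 minutes. If the mutant looks normal, retest after an hour at a semi-permissive 33°C, and confirm loss of activity before believing the negative.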